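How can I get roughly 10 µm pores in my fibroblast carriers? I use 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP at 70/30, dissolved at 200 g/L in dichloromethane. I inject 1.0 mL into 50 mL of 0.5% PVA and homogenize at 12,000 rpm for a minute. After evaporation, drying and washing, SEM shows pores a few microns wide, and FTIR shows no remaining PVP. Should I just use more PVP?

Adding more porogen is the usual approach, and its weakness is that it leaves a wrong oil-to-water ratio uncorrected. In these single emulsions, micron-scale pores form in a narrow window around 2–2.5% v/v. People who stay below dichloromethane saturation, roughly 1–1.5%, tend to get submicron pores, while those who use 3% or more get small pores or none.

You are putting 1.0 mL into 50 mL, which is 2%, and your pores are the size expected for 70/30. That problem does not apply, so go ahead and add more PVP.

1. Prepare a 40/60 blend by dissolving 80 mg PLGA and 120 mg PVP per milliliter of dichloromethane solution. This keeps the total at 200 g/L.
2. Inject 1.0 mL into 50 mL of 0.5% w/v PVA, and homogenize at 12,000 rpm for one minute, exactly as before.
3. Let the solvent evaporate overnight at room temperature, freeze-dry the particles, and wash out the PVP.
4. Collect the fraction between 40 and 100 µm sieves.
5. Measure pores on several particles by SEM, using your 70/30 batch as the reference. Expect around ten microns or more. Repeat the FTIR, since there is now twice as much PVP to remove.
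6. If the openings need widening, etch for 0.5–3 minutes in a 30/70 v/v mixture of 0.25 M sodium hydroxide and ethanol, then dilute fiftyfold in water. Have the water ready, because five minutes of etching can destroy the cores.
7. Seed the carriers and count cells per particle to see whether your fibroblasts benefit.

Keep your polymer grade, mixing and evaporation conditions fixed throughout. The evidence for the window covers only a narrow set of conditions, so changing those would mean checking it again. For the change you propose, your present volumes are right.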